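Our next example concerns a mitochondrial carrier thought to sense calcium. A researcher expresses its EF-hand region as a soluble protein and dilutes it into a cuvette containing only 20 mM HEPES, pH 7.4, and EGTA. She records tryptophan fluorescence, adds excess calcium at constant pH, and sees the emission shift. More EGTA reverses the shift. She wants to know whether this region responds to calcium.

You may hesitate when you see a carrier, dilute buffer and EGTA together, so let us recall when that combination causes trouble. It does so when we measure transport in liposomes containing anionic lipids. Their headgroups need counter-charges, and removing divalent cations at low salt can abolish uptake, apparently because the membrane becomes unstable. Adding calcium then looks like activation. For that experiment, we would hold free magnesium near 1.5 mM in both conditions and test a construct without the sensor.

Now look at what is in her cuvette. She has a soluble protein and no lipid. There is no bilayer for calcium to rescue, and her signal does not depend on a vesicle retaining anything. She has no need to add magnesium to protect a membrane.

She should therefore proceed normally, subtracting buffer blanks, correcting for dilution and comparing the spectra. The reversible shift supports calcium binding that changes the tryptophan's surroundings. She can next titrate free calcium to estimate an apparent affinity. Whether that binding controls transport is a separate question.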